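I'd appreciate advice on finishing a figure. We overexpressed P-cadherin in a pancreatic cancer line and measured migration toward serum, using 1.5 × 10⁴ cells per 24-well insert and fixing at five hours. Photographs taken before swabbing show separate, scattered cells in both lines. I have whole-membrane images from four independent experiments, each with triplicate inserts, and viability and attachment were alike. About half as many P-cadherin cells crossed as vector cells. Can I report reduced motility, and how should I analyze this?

Yes, the ordinary reading applies, provided the difference holds across your experiments.

An adhesion protein can distort this assay when cells are packed together long enough to reaggregate. The stickier line then stays on the upper face and looks slow regardless of how well its cells move alone. Your seeding covers only about 8% of a 0.33 cm² membrane, assuming cells 15 µm across, and both lines were still separate at the end. Neighbors were not holding them back, so you can analyze the data you have.

1. Code the image files so that the person counting does not know which line is which.
2. Count the cells on each underside using one rule throughout, taking care not to score pores as cells. Exclude inserts only for technical faults, such as tears or incomplete swabbing.
3. Average the three inserts for each line within each experiment. They are technical replicates, so your sample size is four.
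4. For each experiment, divide the P-cadherin mean by the vector mean and take the natural logarithm.
5. Calculate the mean and standard deviation of those four log ratios. The 95% confidence interval is the mean ± 3.18 × SD ÷ √4. Exponentiate the mean and both limits to return to the ratio scale.
6. If you need a P value, test the log ratios against zero with a two-sided, one-sample t test.
7. Plot the four pairs of means with representative images. Give the seeding number, pore size, attractant and incubation time in the legend.

If the interval lies below one, state that P-cadherin overexpression reduced individual cell migration toward serum in this line, and give the ratio with its interval. If it includes one, report the estimate and say that the reduction remains uncertain.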